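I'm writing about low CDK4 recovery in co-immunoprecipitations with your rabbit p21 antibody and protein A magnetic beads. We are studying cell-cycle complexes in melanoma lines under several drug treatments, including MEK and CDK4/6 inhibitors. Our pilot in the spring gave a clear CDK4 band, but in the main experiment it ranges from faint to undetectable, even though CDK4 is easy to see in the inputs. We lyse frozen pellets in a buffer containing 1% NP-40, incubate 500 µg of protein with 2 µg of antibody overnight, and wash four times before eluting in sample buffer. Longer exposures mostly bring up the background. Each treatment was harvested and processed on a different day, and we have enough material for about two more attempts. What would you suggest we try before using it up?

I'd first reprobe your existing blots for p21 and cyclin D1, since CDK4 in the input doesn't tell you how much is bound to p21. There are three main possibilities:

- If input p21 or cyclin D1 is low, or p21 precipitates well without CDK4, there is probably less complex. This is my best bet if vehicle controls still work. MEK inhibition lowers cyclin D1 and often p21, and palbociclib may leave more cyclin D-CDK4 free of p21. That shift is uncertain in melanoma cells, so check by precipitating cyclin D1 from the unbound fraction and blotting for CDK4.
- If p21 precipitates but CDK4 is weak even in controls, suspect complex loss during handling. Thaw pellets directly in cold buffer with inhibitors, use 0.5% NP-40, bind for three hours and wash three times quickly.
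- If p21 is in the input but missing from the IP, capture has failed. Try fresh antibody and beads, checking lots against the pilot.

Before using precious samples, compare the original and gentler protocols on fresh and frozen untreated cells from the pilot line, keeping the unbound fractions.

Then process all treatments for each line together with vehicle and IgG controls, because treatment is currently confounded with day. Use 1 mg protein if you can spare it, and normalize CDK4 to recovered p21. Save the last attempt for a repeat, or a reciprocal CDK4 IP if recovery stays poor. Confirm any differences in cultures harvested side by side.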